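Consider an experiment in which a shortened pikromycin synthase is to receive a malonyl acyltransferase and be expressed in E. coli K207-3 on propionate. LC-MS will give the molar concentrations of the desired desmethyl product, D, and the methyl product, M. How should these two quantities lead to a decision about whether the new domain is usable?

Each molecule counted in D requires malonyl-CoA at the swapped module, while each counted in M requires methylmalonyl-CoA there. The ratio R = D/M thus describes an enzyme together with its supplies.

Propionate feeding provides methylmalonyl-CoA but leaves malonyl-CoA to native metabolism, and that supply limits D. A usable domain can consequently give R of roughly 1/20 to 1/30. An unusable domain could also give a low R, so this measurement cannot distinguish them.

It follows that we must raise malonyl-CoA supply while holding the enzyme fixed. Introduce MatC to import malonate and MatB to join it to CoA. Grow this strain on 20 mM propionate, in triplicate with and without 20 mM neutral disodium malonate. Where both products are detectable, calculate the shift:

S = R(with malonate) / R(without malonate).

S can exceed 100, enough to make the minor product the major one. Since a fall in M alone also raises R, read D alongside it. When D and R both increase, retain the domain and keep supplying malonate.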